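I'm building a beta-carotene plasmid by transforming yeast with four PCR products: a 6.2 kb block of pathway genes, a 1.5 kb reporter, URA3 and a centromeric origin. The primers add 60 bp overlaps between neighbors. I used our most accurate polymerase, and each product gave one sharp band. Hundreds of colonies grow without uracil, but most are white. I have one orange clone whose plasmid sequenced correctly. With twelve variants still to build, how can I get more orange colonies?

Your only long fragment carries the color genes, and nothing on the plate selects for it. PCR products above 3–4 kb can have incomplete ends, even from a very accurate enzyme. Losing an entire overlap would shorten yours by about 1%, which a routine gel cannot show. Yeast can then circularize the marker and origin without the pathway, giving white colonies. This can cost more clones than point mutations do, so check the ends first.

1. For each fragment, order two primers of about 20 nucleotides matching the outermost bases of its overlaps. Your original tailed primers would rebuild missing ends and hide the fault.
2. Dilute each purified fragment and re-amplify it with its short pair. Include a no-template reaction, and use the orange clone's plasmid as a positive control.
3. If the plasmid amplifies and the fragment does not, suspect incomplete ends. If neither amplifies, fix the test. A band shows only that some molecules are complete.
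4. Remake any failing piece from its original template with another polymerase, and test again. PrimeSTAR GXL is a reasonable start despite its higher stated error rate. Keep the pieces that passed.
5. Transform about 50 fmol of each verified fragment.
6. Divide orange colonies by total colonies, and run PCR across all four junctions in several white ones. If both junctions beside one piece are repeatedly absent, remake that piece. Expect some background to remain.
7. Sequence every plasmid you intend to keep.

The evidence for this fault is narrow, and the missing ends are inferred from PCR rather than sequenced. You can check it in your system by transforming the old and new pathway preparations side by side before starting the twelve variants.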